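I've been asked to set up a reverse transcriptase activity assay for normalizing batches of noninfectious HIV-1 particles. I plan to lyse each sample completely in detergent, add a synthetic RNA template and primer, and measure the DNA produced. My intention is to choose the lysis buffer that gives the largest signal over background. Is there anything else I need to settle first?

I would distrust yield alone if I were judging capsid stability in melittin-permeabilized particles. There, doses below about 2.5 µg/mL can allow late DNA synthesis without added IP6, and I would need reactions with and without it.

But my particles will be completely lysed, and the enzyme will copy a template that I supply. Synthesis does not rely on an intact capsid, so there is no capsid requirement to mask. Enzyme activity is all I want. I'll choose the buffer with the best signal over background and normalize within the assay's linear range.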